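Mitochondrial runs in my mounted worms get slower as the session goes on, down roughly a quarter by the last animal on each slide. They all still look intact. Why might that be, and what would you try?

My best bet is that the worms are spending too long under the coverslip and running short of oxygen. Transport depends on ATP and can slow well before an animal looks unwell, especially on a sealed slide with many worms or carried-over bacteria. I'd mount only two or three clean animals at a time, avoid sealing completely, and finish within about 15 to 20 minutes.

If you use an anaesthetic, lengthening exposure is the next suspect, so use the lowest concentration that holds them still and keep the time from drug to imaging constant. In touch neurons, levamisole can slow anterograde runs while making more mitochondria move, so plenty of traffic doesn't rule it out. Whether that effect builds with time is unclear, but a drug-free mount lets you check. The pad may also be drying, which compresses the worms and concentrates the buffer. Shrinking edges or flattened animals give that away, and fresh, thicker pads kept in a humid box help. Light damage is less likely unless neighbouring worms get illuminated, but finding them in dim transmitted light largely avoids it.

First check in your existing data whether speed recovers with the first animal on each new slide. If it does, the problem is on the slide. Mount two slides together, image one immediately, and leave the other in the dark until you've finished. If its first worm is already slow, waiting alone is enough, and repeating with an unsealed, humid mount or less drug will narrow down why. If that worm is normal, reduce the light. If fresh slides don't restore the speed, measure the temperature at the stage, since a few degrees of cooling can slow motors that much.

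Should the decline persist, fall back on one worm per slide at a fixed time after mounting, or a gas-permeable PDMS chip for longer sessions, but don't pool drugged and drug-free recordings. Record the mounting time for every movie and alternate the order of your genotypes, because a drift of a quarter could easily pass for a phenotype.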